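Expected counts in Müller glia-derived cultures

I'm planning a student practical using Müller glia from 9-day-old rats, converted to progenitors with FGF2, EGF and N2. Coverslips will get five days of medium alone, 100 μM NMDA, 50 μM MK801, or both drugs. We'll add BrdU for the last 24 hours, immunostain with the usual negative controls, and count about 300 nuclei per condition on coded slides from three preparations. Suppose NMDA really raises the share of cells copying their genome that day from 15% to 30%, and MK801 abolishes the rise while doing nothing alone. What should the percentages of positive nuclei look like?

Expect about 15% positive nuclei with medium alone, 30% with NMDA, 15% with MK801 and 15% with both drugs. That is roughly 45, 90, 45 and 45 nuclei out of 300.

BrdU marks cells that pass through S phase during the 24 hours. DNA repair also incorporates it, which might seem a concern if NMDA stressed the cells. However, repair replaces short patches, whereas replication copies billions of bases, so repair labelling is normally far too faint to score as a positive nucleus with routine staining.

Sampling alone gives a standard error of roughly two to three percentage points per 300 nuclei, so the doubling should stand out clearly.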